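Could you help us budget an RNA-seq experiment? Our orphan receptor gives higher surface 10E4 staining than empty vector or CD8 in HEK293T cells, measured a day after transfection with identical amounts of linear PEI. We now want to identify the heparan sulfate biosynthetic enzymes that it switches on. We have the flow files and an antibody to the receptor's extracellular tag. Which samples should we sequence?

Hold the sequencing until you know that there is extra heparan sulfate to explain. PEI causes surface proteoglycans to be internalized. If your receptor slows their removal and CD8 does not, you would get this pattern at identical doses with no new synthesis.

1. Deliver all three plasmids by Lipofectamine and by PEI, keeping some cells untreated. Harvest together without trypsin.
2. Check that lipid-delivered empty vector matches untreated cells for 10E4. If it does not, try electroporation or an inducible line.
3. Use your tag antibody to confirm comparable surface receptor with each reagent.
4. Divide the receptor's background-subtracted median 10E4 signal by that of empty vector for each reagent, and repeat in independent transfections.

If both ratios exceed one and the receptor samples also surpass untreated cells, sequence the lipid-transfected set. If the gain occurs only with PEI and just narrows the gap to untreated cells, protection is the likelier explanation. In that case, spend the money on a direct internalization assay, since staining cannot separate uptake from shedding or epitope masking.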